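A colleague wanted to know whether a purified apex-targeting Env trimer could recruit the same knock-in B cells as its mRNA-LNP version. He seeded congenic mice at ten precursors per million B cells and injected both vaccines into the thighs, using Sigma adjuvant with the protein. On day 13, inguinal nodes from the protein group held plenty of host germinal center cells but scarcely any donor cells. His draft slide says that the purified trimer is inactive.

The slide goes beyond the data. Soluble apex trimer in this adjuvant can barely prime from muscle, yet recruit rare precursors when the same amount is given intraperitoneally. Host germinal centers do not rescue his conclusion, since they can form without an intact apex. The essential change is to give the protein intraperitoneally and examine the spleen.

He should repeat the work as follows.

1. Transfer the cells, verify their splenic frequency in spare recipients, and immunize 24 hours after transfer.
2. Prepare 10 μg of trimer in 100 μL of PBS per mouse. Add 100 μL of Sigma adjuvant and mix for no less than 25 minutes.
3. Deliver all 200 μL intraperitoneally, with a 26–27G needle entering the lower right abdomen at about 30°.
4. Give the mRNA group 10 μg in a total of 100 μL in the thigh muscles, respecting approved volumes.
5. Keep intramuscular protein as a third group if he wants a same-route comparison.
6. Collect spleens after abdominal injections and inguinal nodes after thigh injections. Use day 8 for early protein priming, day 13 for comparison, and day 42 for persistence.
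7. Report the percentage of germinal center B cells that are donor-derived, confirming specificity with antigen and epitope-knockout probes.
8. Accept a negative only after checking epitope-specific serum IgG and an intraperitoneal positive control seeded at around 100 precursors per million.

Even then, protein may trail mRNA, by roughly tenfold or more with lower-affinity precursors. Any such gap describes entire regimens, which differ in route, tissue, effective dose and membrane anchoring.

The trimer might lose its structure after injection into muscle, but that has not been tested. The route effect itself rests on limited mouse work with one formulation, so he should pilot both routes whenever he changes reagents and draw no conclusion about primates.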